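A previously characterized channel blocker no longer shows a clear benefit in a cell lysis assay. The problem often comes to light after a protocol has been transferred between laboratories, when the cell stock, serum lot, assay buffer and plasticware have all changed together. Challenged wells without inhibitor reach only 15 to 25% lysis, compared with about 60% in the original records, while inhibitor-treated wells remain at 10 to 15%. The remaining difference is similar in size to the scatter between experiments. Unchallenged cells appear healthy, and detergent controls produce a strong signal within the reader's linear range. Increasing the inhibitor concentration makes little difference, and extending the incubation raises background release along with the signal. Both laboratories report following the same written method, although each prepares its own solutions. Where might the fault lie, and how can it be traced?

The fault most likely lies in a weakened challenge. Treated wells still sit at 10 to 15%, so the blocker may be working but have little lysis left to prevent. I'd suspect these causes, in order:

- The lytic agent may be less potent. Titrate a fresh batch or, for live organisms, use log-phase cultures with minimal delay after harvest.
- The buffer may suppress killing. Compare actual recipes, including salt hydrates, calcium and magnesium, and measure osmolality and pH at assay temperature.
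- The new serum may be inhibitory. Wash it out before challenge or return to the old lot.
- The cells may be less susceptible. Thaw the original stock, match confluence and test for mycoplasma.

To trace it quickly, get the originating laboratory's materials and cross old and new challenge with old and new assay medium, on both cell stocks. Give each combination its own unchallenged and detergent controls. If the loss follows the medium, separate buffer from serum next. If even the all-original combination fails, try the original plates and watch each other run the assay to catch unwritten steps.

Retest the blocker at its original concentration and incubation time once untreated lysis reaches 50 to 60%, and make that range an acceptance criterion. If protection is still missing, prepare fresh inhibitor.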